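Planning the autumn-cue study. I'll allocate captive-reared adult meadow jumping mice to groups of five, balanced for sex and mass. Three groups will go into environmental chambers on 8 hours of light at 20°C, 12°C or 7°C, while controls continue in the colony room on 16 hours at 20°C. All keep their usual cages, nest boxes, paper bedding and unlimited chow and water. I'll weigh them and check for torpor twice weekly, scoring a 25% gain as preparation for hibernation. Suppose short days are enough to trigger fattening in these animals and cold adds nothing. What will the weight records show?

A mouse moved into a chamber experiences sixteen-hour nights, and its longer melatonin signal gradually prompts fattening. Sleeping in a nest box should not hide that cue, since a nocturnal animal samples the light as it emerges and retires. Repeated light at night could interfere, but weighing during the light phase avoids this. The move and handling may cost a little mass, far short of the 25% criterion.

At 7°C or 12°C, the mouse spends more on warmth, but bedding and unlimited chow should let it compensate. Once fat, it is also more likely to enter torpor, stop eating and lose mass. This could hide fattening in a single final weighing. However, the gain takes roughly a couple of weeks and the subsequent loss is slower, so twice-weekly records should capture the peak.

The records should therefore show most mice in all three short-day groups, including those at 20°C, gaining 25% or more after a lag, probably within several weeks and with staggered onsets. Long-day controls should stay near their starting mass or drift up modestly. The proportions fattening and the peak gains should be broadly similar across temperatures, although the colder groups may decline afterwards as they hibernate. Each animal should be scored by its peak gain from baseline. Fattening at 20°C under short days, with little in the controls, would show that cold is unnecessary, although groups of five could not exclude a small contribution from it.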